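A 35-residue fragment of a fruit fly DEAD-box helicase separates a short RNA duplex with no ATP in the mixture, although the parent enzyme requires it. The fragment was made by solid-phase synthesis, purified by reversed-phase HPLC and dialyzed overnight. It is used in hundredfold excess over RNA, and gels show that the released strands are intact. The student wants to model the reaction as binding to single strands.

Total nucleotide equals the amount added plus nE, where E is protein concentration and n is nucleotide carried per molecule. For folded helicase cores isolated from cells, nE can apparently support unwinding, which warrants comparing A260/A280, dialyzing further and retesting. This synthetic peptide never encountered cellular nucleotide, so n is zero and the binding model can proceed.

If each released strand binds one peptide with dissociation constant Kd, free peptide at concentration P stabilizes each by a factor of 1 + P/Kd. Neglecting duplex binding, the duplex dissociation constant therefore rises by (1 + P/Kd)². Test this prediction by titration.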